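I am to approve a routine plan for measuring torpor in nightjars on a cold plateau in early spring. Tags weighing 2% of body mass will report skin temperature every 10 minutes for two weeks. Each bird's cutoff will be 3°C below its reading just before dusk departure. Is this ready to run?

People will ask about tag burden, but 2% is within customary limits.

I am less sure about taking "normal" from the animal being tested. An internal control that responds will distort every comparison made with it. When one face of a mouse ear receives ultraviolet light, the shaded face loses deep pigment, for unknown reasons, and exaggerates the exposed face's gain.

My control is the dusk reading. If it falls with torpor, my error runs the other way, and I undercount. I can only suspect this in nightjars, but bats at cool sites can have cold skin for days, even on departure, which spoils modal and pre-emergence anchors alike.

Before approving, I'll check pilot traces for warm plateaus at dusk. If they're unreliable, I'll try the bat rule, each individual's 80th percentile of all readings minus 3°C, and confirm on every plot that this percentile falls within truly warm stretches.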